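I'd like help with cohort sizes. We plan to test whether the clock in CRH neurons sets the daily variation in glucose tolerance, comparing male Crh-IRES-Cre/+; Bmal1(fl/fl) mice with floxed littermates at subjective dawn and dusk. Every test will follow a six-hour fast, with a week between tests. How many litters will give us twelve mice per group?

Unequal fasting is the obvious hazard in time-of-day tests, but yours is fixed at six hours. What your arithmetic depends on is whether the manipulation reaches all the intended cells. Any that slip through can stand in for the rest, and replication won't correct that. A reporter for activated fibroblasts in injured mouse hearts likewise misses most of them early on, probably by lagging, and so dilutes group differences.

Your mutants may keep enough working clocks to resemble controls, and you would wrongly exclude a metabolic role. That is a suspicion for glucose, but one Crh-IRES-Cre copy can leave paraventricular BMAL1 and corticosterone rhythms intact, presumably because recombination is incomplete.

Budget for Crh(Cre/Cre); Bmal1(fl/fl) knockouts, by intercrossing your present mutants. One pup in eight will be a male knockout, so twelve require about 96 pups, or sixteen litters of six, plus a margin. Also raise twelve Crh(Cre/Cre); Bmal1(+/+) males to control for the knock-in. The literature is divided on dosage, so co-stain CRH and BMAL1 in early pups of both Cre doses, once grown, before scaling up.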